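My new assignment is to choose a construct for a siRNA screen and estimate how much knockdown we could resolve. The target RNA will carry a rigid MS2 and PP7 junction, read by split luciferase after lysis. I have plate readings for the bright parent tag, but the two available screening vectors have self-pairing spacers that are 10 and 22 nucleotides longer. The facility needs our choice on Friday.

The usual shortcut assigns 33 degrees to each nucleotide and favors the shorter insert, but that twist belongs to each base pair. My inserts add about 5 and 11 pairs, giving 165 and 363 degrees. The shorter probably points the reporter halves apart despite their flexible linkers, leaving no signal to knock down. The longer should retain partial brightness, so I favor it. This conversion is inferred from one scaffold family, so I will fold both tags and measure their signal over background at matched RNA amounts before promising any resolution.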